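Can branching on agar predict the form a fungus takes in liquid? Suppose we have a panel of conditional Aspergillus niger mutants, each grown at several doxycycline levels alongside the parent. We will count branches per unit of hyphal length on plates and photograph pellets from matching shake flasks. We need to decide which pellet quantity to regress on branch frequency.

The customary choice is morphology number (MN), but different pellets can share one MN, so a real relationship could give a flat regression.

Each outline supplies an area A, a maximum diameter D, an aspect ratio R and a solidity S, which is area divided by convex area. These combine as

MN = (2√A / (√π × D)) × (S / R).

Multiply every length by k. Both √A and D grow by k, so size drops out.

Now take logarithms of the change between two doses:

Δln MN = Δln(√A / D) + Δln S − Δln R.

A fall in R contributes positively and a fall in S negatively, so the sum can be near zero. This happens in one conditional A. niger mutant in flasks, whose pellets partly recover at steady MN. Each strain in our panel needs its own check.

A sum cannot reveal its terms, so we must keep them separate. Nor does S reveal what made an outline uneven, so we must see the edges before calling a decline damage. We will therefore regress diameter, area, aspect ratio and solidity individually on branching, each relative to the parent at the same dose.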